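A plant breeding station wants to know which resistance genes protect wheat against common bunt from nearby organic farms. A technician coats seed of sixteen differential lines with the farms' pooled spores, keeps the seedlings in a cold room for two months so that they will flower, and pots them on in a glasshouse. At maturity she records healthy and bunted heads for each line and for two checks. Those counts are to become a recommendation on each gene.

A bunted head arises when the fungus enters a seedling, keeps pace with its growing point and replaces the grain with spores. Success depends on the host's gene, the fungus and the conditions during growth. Write the expected percentage of bunted heads as p(g, s, e), for gene g, spores s and environment e.

The station needs to know whether p(g, s, field) exceeds 10. The technician has instead estimated:

p(g, s, indoors) = p(g, s, field) + d(g).

Here d(g) is the shift caused by long, constant chilling and indoor growth. It tends to be positive and can carry several useful genes in a set across the cutoff. With one measurement and two unknowns, an indoor score above 10 cannot establish field failure.

Nor can the checks supply d(g). A susceptible check is already near its ceiling, and a strongly resistant one barely moves. Because the shift differs among genes, no single correction works, even when rankings look similar. The field term must therefore be measured directly:

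1. Apply 0.75 g of the same spores per 100 g of seed to all lines and checks.
2. Sow in autumn field soil at 5–10 °C, with two or more randomized blocks and roughly 140 plants per plot. Repeat the next year.
3. Estimate p as 100 × bunted heads / total heads, counting any head with a bunted spikelet. Doubt passes if the susceptible check is under about 50%.
4. Classify genes repeatedly above 10% as overcome, and keep those that stay at or below it. Repeat unclear cases outdoors, since an indoor retest brings d(g) back.
5. Keep genes that fail only indoors, flag them as possibly environment-sensitive, and pair them with other effective genes. Where a line cannot overwinter, its indoor failure stays unresolved.

The evidence on d(g) is thin, and cold has not been isolated as its cause. Comparing each line's verdicts in both settings checks it locally. All verdicts hold only for spores s.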